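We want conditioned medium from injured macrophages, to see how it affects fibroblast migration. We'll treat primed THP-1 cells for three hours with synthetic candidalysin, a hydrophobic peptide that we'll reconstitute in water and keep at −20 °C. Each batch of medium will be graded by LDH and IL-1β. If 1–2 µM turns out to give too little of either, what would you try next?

Before raising a dose, I'd ask whether a substance that shuns water is really reaching the cells in solution. Undissolved material can be much less potent, and can give scavenging cells a separate stimulus when they engulf it.

Adding more of your stock might bring the readings up, but partly through macrophages responding to solid peptide. You would then attribute the fibroblasts' behaviour to membrane injury when the medium also reflected particle uptake.

Candidalysin made up in water can be for the most part a microparticle suspension. It may take about tenfold more to cause the same damage, and the resulting IL-1β can depend on NLRP3, probably as a particle artefact. Other groups' results are mixed, so examine your dilution at 200× against vehicle to see whether this applies.

Next, open a dry vial and add 302 µL of neat DMSO per mg of net peptide, giving 1 mM. Topping up the old stock with 10% DMSO won't reliably clear it. Pilot 0.1–10 µM at a tolerated 1% DMSO, and carry matched vehicle and cell-free peptide controls through to the fibroblasts. Choose a dose where IL-1β is still climbing, likely 1 µM or less, and make sure that dilution has no microparticles before you collect medium.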